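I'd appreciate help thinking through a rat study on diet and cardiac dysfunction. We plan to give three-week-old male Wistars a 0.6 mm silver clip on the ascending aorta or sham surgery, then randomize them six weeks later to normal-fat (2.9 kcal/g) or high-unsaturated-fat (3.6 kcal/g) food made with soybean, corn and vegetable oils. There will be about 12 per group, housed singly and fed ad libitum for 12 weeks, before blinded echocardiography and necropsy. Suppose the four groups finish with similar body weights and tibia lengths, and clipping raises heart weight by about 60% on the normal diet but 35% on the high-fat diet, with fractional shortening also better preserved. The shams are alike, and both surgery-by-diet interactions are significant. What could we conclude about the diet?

Let's start with the load. The clip stays fixed while the rat grows, so a diet that slowed growth could look protective simply by producing a milder stenosis. But we randomize after six weeks of shared growth, and final weights and tibia lengths match. We have no sign of the substantial size difference needed to cut excess heart weight from 60% to 35%.

Next we can compare intakes. At roughly 70 kcal a day, a rat eats about 24 g of normal food or 19 g of high-fat food. Could something run short? If both contain around 20% protein, we get roughly 4.8 versus 3.9 g daily, or about 3.4 g if the oil simply dilutes the chow. All are adequate at this age, and equal bone growth agrees. Carbohydrate intake will fall, though, so we are testing a substitution.

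Finally, could the lighter hearts just be failing differently? Better fractional shortening argues against that, and the matching shams argue against a general dietary effect on heart size or contraction. With a sham heart of roughly 1.2 g, we are comparing about 1.9 with 1.6 g, or around 40% less added mass, and the interactions test that difference in response directly.

We can conclude that this high-unsaturated-fat diet, begun six weeks after clipping, attenuates pressure-overload hypertrophy and better preserves systolic function over 12 weeks in male rats, without extra weight gain. That conclusion applies to the diet as a whole, since we have not separated more fat from less carbohydrate or identified a responsible fatty acid.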